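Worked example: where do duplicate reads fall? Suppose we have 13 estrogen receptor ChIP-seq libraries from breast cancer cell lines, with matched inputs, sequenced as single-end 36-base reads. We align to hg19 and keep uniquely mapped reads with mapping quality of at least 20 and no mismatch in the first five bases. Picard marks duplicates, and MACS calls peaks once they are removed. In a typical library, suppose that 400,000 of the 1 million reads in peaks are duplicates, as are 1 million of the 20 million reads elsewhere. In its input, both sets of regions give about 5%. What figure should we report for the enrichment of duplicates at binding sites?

Let's put the two rates side by side. In peaks we have 400,000 duplicates among 1 million reads, or 40%. Elsewhere we have 1 million among 20 million, or 5%.

Could mapping artefacts create that gap? Collapsed repeats can pile up reads even after a quality filter, but they would need to supply about 350,000 excess duplicates here. They would also pile up in the matched input, where the same regions show only the background 5%. They are therefore an unlikely explanation. Calling peaks after removing duplicates also prevents stacks of identical reads from defining the peaks themselves.

We should also consider what Picard counts. With single-end reads, it marks those sharing a start position and strand. Binding sites concentrate reads into few positions, so independent fragments will often coincide. That could explain much of the excess, and the sparsely covered input does not control for it. It affects why duplicates occur there, but leaves their measured frequency intact.

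We should report an eightfold enrichment in the duplicate rate within peaks relative to elsewhere, 40% versus 5%, compared with about onefold in input. We should describe these as duplicate reads, without implying that they are all PCR copies.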